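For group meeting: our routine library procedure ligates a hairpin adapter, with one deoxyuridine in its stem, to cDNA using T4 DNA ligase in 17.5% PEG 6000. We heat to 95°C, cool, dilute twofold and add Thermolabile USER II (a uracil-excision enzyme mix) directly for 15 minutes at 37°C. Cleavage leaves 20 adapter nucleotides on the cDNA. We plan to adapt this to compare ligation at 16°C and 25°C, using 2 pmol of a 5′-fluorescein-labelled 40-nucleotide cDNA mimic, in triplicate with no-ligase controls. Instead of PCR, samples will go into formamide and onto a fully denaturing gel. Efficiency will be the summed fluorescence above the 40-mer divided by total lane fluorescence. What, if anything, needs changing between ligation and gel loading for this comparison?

The routine was built for PCR, where the hairpin has to be opened to give a usable template. Here I only need each labelled molecule to land on the correct side of the 40-mer, so I should look for anything that could move or lose fluorescence after ligation.

My first concern is USER working in 8.75% PEG and leftover ligation buffer. PCR could tolerate partial cleavage without my noticing, whereas a gel will show it. But cleaved product is about 60 nucleotides, and uncleaved product is longer still. Both carry one fluorescein and both count in the sum above the 40-mer. Partial cleavage, or mixed ends at the cut, just redistributes signal within the numerator.

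Could cleavage make a ligated molecule look unligated? The uracil is in the adapter, and cutting leaves 20 nucleotides attached, so the product stays well clear of the substrate. The released fragment is unlabelled, as are any adapter dimers.

Could ligation continue during the 37°C step and blur the temperature comparison? That would matter, but the preceding 95°C step inactivates T4 ligase. It also means USER can't be sharing the tube with a ligase that reseals anything.

The hairpin could refold or hold on to unligated cDNA on cooling, giving a false shift. Formamide and a fully denaturing gel separate noncovalent partners, and the no-ligase lanes would reveal any residual signal above the 40-mer.

That leaves PEG and salt distorting the bands. Both are diluted twofold and then again by formamide, equally in every sample, and I only need to separate 40 from 60 or more nucleotides. Modest broadening won't close that gap. Loading differences cancel in the within-lane ratio, and there is no purification to favour one length.

None of these biases the comparison between 16°C and 25°C. I'll keep the heating, dilution and USER treatment unchanged, add formamide and load as planned.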